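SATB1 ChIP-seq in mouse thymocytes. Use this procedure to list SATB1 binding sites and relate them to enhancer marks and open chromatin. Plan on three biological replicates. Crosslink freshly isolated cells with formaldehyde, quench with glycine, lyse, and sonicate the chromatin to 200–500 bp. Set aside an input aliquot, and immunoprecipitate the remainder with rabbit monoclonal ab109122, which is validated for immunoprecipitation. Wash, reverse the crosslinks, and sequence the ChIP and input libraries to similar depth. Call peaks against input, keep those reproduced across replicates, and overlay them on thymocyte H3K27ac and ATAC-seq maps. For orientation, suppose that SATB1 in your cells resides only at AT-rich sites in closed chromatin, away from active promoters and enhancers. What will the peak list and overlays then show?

The peak list can reflect SATB1's location only if its bound DNA survives preparation and is recovered above background. Formaldehyde fixes protein to protein as well as to DNA, and SATB1 is an oligomerising protein associated with a poorly soluble nuclear framework. Fixed, compact chromatin resists sonication, whereas open chromatin fragments and dissolves readily. The true sites are therefore liable to remain in large fragments or in the pellet discarded on clarification, and library size selection and PCR further disfavour long, AT-rich DNA. Input normalisation cannot restore complexes that never reach the antibody. This loss could be severe, since it acts on precisely the fraction holding all the supposed sites.

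The antibody and beads then meet a soluble fraction rich in active promoters and enhancers. These protein-crowded regions tend to be recovered nonspecifically, and any cross-reaction with another chromatin protein adds to them. Validation for immunoprecipitation shows that the antibody captures SATB1, without showing that the recovered DNA depends on SATB1. Input never encounters antibody or beads, so it does not cancel this enrichment, and replicates reproduce it. A few-fold enrichment is enough to call peaks and is quite plausible here. Crosslinking of SATB1 to spatially nearby active chromatin could add more.

The likeliest result is thus a reproducible list that overlaps H3K27ac and ATAC-seq peaks substantially, with the real closed, AT-rich sites underrepresented or largely missing. It would misleadingly suggest that SATB1 binds active promoters and enhancers. The same ChIP in Satb1-null thymocytes would identify peaks that do not require the protein, and blotting the pellet and supernatant would show how much SATB1 is lost. Direct sites are better sought by purifying crosslinked chromatin under strongly denaturing conditions, such as urea, and solubilising it by restriction digestion, with an independent method such as DamID for confirmation.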